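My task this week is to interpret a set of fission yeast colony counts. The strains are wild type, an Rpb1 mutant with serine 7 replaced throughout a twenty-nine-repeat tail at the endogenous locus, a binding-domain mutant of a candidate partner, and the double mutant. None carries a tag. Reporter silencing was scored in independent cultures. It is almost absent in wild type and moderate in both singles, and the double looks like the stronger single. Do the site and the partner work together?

With a repeat allele, I first check how many repeats it has. A shortened array would be an extra mutation, capable of making a shared pathway look synergistic even with a normal control. This tail has twenty-nine, which is the native number for fission yeast Rpb1. My double mutant therefore has only the two intended changes. There is nothing to rebuild, and the ordinary four-genotype comparison is right.

I will start by calculating the silenced fraction for each culture. Independent cultures are my replicates, so I will not pool all the colonies and treat them as separate experiments. I will also confirm that the wild-type frequency is small enough to neglect.

Next I will estimate the single-mutant frequencies, a and b. Independent action predicts a double-mutant frequency of a + b − ab. Epistasis predicts about max(a, b). Both predictions inherit uncertainty from the singles, which I will carry into the comparison.

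Then I will calculate the difference between the observed double mutant and each prediction, with an interval. If it agrees with the stronger single and falls clearly below independence, I will report epistasis. If the intervals allow both, I will say so and score more cultures. I also need to be sure that the assay can register more silencing than the stronger single shows, since a ceiling would imitate epistasis.

After that I will check a second phenotype in the same four strains, to see whether the relationship extends beyond this reporter. They are untagged, so no tag controls are needed.

If the numbers bear out the appearance of the plates, I will write that the data support a shared pathway for preventing silencing. Evidence that the partner binds the phosphorylated tail would strengthen that conclusion, because genetics alone does not establish contact. I can start the calculations today with the counts I have.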